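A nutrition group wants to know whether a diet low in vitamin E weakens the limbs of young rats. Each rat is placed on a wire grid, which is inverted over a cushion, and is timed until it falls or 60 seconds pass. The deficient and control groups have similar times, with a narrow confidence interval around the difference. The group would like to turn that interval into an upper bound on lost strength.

An animal hangs for as long as it can supply the effort its posture demands. As a sketch, call its capacity C and that demand D. The recorded time is T = min(60, f(C/D)), where f is increasing.

On a grid, the animal partly chooses D. Keeping still, hooking the hind paws and wrapping the tail can all lower it. If C and D both halve, T is unchanged. The cutoff also erases every difference beyond a minute. Thus even a precise estimate of T cannot bound the loss in C.

Two steps follow. First, look for changes in D by filming and scoring movement, hooking and wrapping. Second, keep D high with a single rod too narrow to walk on, fixed between posts over padding. In three 60-second trials, record fall time, hindquarter lifting and travel, treating arrival at a post as success.

The approach comes from limited observations in mice, so adapt their 3 mm rod until most practiced control rats manage it. On a rod, C includes coordination and trunk control.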